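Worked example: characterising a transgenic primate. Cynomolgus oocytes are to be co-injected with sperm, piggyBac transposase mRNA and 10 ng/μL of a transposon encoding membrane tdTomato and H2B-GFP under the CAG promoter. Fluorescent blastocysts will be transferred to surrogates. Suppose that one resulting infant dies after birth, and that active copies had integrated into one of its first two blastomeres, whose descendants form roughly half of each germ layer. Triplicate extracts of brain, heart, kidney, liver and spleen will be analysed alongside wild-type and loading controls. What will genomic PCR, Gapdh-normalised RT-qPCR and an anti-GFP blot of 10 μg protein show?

Residual plasmid could in principle mimic integration. At 10 ng/μL, a few picolitres deliver roughly several thousand copies, against some 10^11 cells at birth, so carryover is negligible. The transposase mRNA decays within days, but integrated copies replicate with the chromosomes. A PCR containing 50 ng of DNA samples about 8,000 cells, of which roughly 4,000 are transgenic.

Mosaicism could weaken the blot, but only about twofold. Ten micrograms of protein represents roughly 50,000 cells. Assuming 10^5 to 10^6 stable H2B-GFP molecules per positive cell, a lane holds around 0.2 to 2 ng, against a detection limit of tens of picograms with a good antibody. Tissue differences in CAG activity, nuclear density and Gapdh abundance can exceed the mosaic dilution, but should alter signal strength without abolishing it.

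Genomic PCR should therefore be positive in all five organs, with similar bands once amplification plateaus. RT-qPCR should detect transcript in all five at unequal normalised levels, with heart plausibly among the highest. The blot should show H2B-GFP at roughly 42 to 45 kDa, varying in intensity, with weaker tissues needing longer exposure. Wild-type samples should lack transgene signals while giving normal Gapdh and loading signals.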